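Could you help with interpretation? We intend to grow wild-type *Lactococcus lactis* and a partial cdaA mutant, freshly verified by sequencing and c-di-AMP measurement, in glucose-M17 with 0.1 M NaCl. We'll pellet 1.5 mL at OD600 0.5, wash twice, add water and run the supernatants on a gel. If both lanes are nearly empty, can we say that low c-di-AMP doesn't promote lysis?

Reversion would be the usual worry, but your fresh verification makes it unlikely.

I'm more concerned that you go straight from sheltered growth to a brief challenge. Organisms adjust to their surroundings, and the adjustment can outlast them. Killifish tested warm first keep extra heat tolerance through weeks of cold, possibly because they readjust slowly. Your salted broth likewise leaves protection that survives washing, probably by altering turgor, so empty lanes could be a false negative.

Both glucose-M17 and added NaCl can mask this defect, as can heart infusion. To reveal it, make the final culture in unsalted glucose-yeast extract broth. Keep glucose-M17 for starters, dilute both strains 1:100, and harvest at OD600 0.5 as planned. Move the salt to parallel mutant cultures at 0.05–0.2 M as rescue controls. Expect stronger bands from the unsalted mutant than from wild type, fading with salted pregrowth.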